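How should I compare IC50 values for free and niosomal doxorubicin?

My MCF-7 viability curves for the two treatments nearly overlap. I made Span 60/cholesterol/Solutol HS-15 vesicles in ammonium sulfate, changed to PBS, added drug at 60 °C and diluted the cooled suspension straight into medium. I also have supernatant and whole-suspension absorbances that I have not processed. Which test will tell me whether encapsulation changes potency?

Process those absorbances first, because you may be comparing free drug with mostly free drug. Convert them to concentrations, then take 100 × (1 − supernatant/total) as the percentage entrapped.

I would expect a low value. Heating to 60 °C appears to cost these niosomes the gradient that draws doxorubicin in, and they fill better at room temperature. Even unheated, PBS yields only about half the entrapment of pH 9 Tris.

Make a new batch and transfer it into 0.1 M Tris, pH 9.0, immediately before use. Add one part 1 mg/mL drug in saline to nine parts vesicles, and keep it dark on the bench for roughly an hour. Measure entrapment again, as these conditions have had little replication. Check for alkaline precipitation with a vesicle-free spin, and for degradation by comparing total drug before and after. Vesicles containing Tris will show the sizeable uptake that requires no gradient.

Finally, remove free drug, return to physiological buffer and dose by measured content. Then compare log IC50 values across independent experiments, including empty vesicles as a control.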